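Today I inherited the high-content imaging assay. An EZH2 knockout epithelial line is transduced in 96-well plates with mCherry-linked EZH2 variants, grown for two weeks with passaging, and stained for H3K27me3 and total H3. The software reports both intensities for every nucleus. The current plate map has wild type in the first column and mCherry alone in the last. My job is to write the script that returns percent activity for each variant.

Before coding, I need a low control with the same background as the test wells. The mCherry-only nuclei may not provide it. EZH1 protein can climb in cells without EZH2, and restoring EZH2 brings it down even if the enzyme cannot methylate anything. Any staining supported by that extra EZH1 would be wrongly deducted from my variants, pushing weak ones to zero or below. Using a microscope does nothing to remove that bias.

I will therefore add a column of catalytically dead EZH2 to every plate, using Y731F after checking the numbering. The script will gate on a common mCherry window corresponding to near-endogenous expression, take each well's median H3K27me3/H3 ratio as R, and return 100 × (R_variant − R_dead)/(R_WT − R_dead) within each plate.

Fluorescence cannot establish stability or assembly, so all constructs need blots and co-immunoprecipitation. Those that fail will be flagged and compared with mCherry alone.

Support for the EZH1 account is correlative and comes from a different cell type. I will blot EZH1 across the arms and report the last column separately. If it matches the dead column, either will do.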